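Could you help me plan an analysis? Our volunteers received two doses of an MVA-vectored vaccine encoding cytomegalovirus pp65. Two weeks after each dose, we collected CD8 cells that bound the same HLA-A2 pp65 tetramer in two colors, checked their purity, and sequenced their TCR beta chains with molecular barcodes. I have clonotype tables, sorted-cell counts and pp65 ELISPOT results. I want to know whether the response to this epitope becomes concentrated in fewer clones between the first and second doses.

A standard paired analysis will answer this. With vectored vaccines, I first check which cells were sequenced. In bulk blood, responses to the vector preparation can reduce diversity about as much as the full vaccine does, even when ELISPOT points overwhelmingly to the insert, and a sequenced empty-vector group is then necessary. You sequenced cells selected for binding the pp65 tetramer. Expansions against the vector are essentially absent from your tables, so this question needs no additional arm.

1. Apply the same purity and sequence quality criteria to both visits. Collapse reads by molecular barcode, retain productive rearrangements, and use one clonotype definition throughout.

2. Downsample each volunteer's two samples to the same number of molecules. Flag pairs with very low or very unequal sorted-cell counts, because a small sort limits how many clones you can find, however deeply you sequence it.

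3. Convert the counts to frequencies p and calculate D = exp(−Σ p ln p). This is the effective number of clonotypes in the tetramer-binding population. Average it over repeated downsamplings.

4. Calculate log10(D_dose2/D_dose1) for each person. Negative values indicate concentration, with about −0.3 corresponding to a halving of diversity.

5. Plot every pair, report the average log ratio with a confidence interval, and test it against zero with volunteers as the replicates. Repeat this without the flagged pairs to see whether sampling affects the conclusion.

6. Track the leading clonotypes within each person to learn whether the same ones gained ground or others replaced them. Expect little sequence sharing between people.

You can then report directly whether the repertoire recognizing this pp65 epitope narrowed between the two visits. Keep the claim to that epitope, and present the ELISPOT alongside it as a measure of cytokine-producing function.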